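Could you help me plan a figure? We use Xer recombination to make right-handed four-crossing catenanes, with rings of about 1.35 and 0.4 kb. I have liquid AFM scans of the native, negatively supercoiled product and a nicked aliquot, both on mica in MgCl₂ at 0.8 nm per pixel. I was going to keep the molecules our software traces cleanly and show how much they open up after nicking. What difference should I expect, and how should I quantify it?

Be prepared for nicking to increase clustering. Magnesium deposition removes most plectonemic crossings from small supercoiled DNA. Meanwhile, your right-handed link favors a positive loop in the large ring, encircled by the small one. A nicked ring forms that loop readily, whereas negative supercoiling works against it. This mechanism is still tentative, but your construct closely matches the one geometry for which the reversal is known.

Start by scanning unlinked plasmids, supercoiled and nicked, in the same buffer. If few plectonemes remain, expect your native catenanes to be the more open sample, without taking that to mean they have relaxed.

Then score shapes before running the tracing filter, which would preferentially remove clusters. Use the number of crossing regions and their outgoing branches to assign open, clustered, taut, bow-tie or unclassified. Plot each as a fraction of all catenanes in that sample.

Keep topology in a separate panel, using molecules with distinct crossings. Even at around 80% accuracy per crossing, all four assignments will be right less than half the time.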